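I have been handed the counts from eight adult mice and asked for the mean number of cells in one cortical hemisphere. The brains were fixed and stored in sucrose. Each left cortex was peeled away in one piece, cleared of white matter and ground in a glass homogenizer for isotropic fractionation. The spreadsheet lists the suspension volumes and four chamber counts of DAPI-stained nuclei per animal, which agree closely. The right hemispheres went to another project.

Each cortex went into the homogenizer in one piece. Had it been sectioned and divided into many small regions, I would worry that the summed counts were about 25-30% low, even without visible loss. I would then want an intact opposite hemisphere for calibration, or a borrowed factor near 1.4 for a similar workflow. These samples never went through that handling, so the factor would only inflate them. I will multiply each mean concentration of nuclei by its suspension volume, average the eight totals, and report the mean and spread.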